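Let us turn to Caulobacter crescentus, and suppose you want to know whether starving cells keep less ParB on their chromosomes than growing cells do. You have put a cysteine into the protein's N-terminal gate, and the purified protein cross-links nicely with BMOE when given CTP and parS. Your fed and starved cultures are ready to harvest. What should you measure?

Measure the DNA that comes down with ParB. Use ChIP-qPCR, comparing recovery over input at parS, its flanks and a distant locus. Why not count dimers? Because they tell you the gate's present shape. In Bacillus subtilis cells, normal ParB crowds around parS yet barely cross-links, apparently because much of it is open. Block hydrolysis and it closes largely without parS, so that fails too. Caulobacter may differ, and you can check by comparing cross-linking with and without functional parS binding. Until then, don't read a faint band as an empty chromosome.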